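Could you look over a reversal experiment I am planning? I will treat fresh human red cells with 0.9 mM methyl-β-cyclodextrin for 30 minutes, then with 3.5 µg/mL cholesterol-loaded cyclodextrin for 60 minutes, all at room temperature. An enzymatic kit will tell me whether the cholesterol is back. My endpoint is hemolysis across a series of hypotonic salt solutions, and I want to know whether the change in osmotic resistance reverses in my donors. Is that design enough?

Yes, it is. This regimen causes trouble when recovered cholesterol content is taken to mean recovered deformability, because the reloaded cells still lack their cholesterol-enriched rim domains and still pass poorly through 1.2 µm filters. Your endpoint is osmotic resistance, which this add-back does restore, and you are measuring it directly.

Divide each donor's cells into untreated, depleted and reloaded portions, with a fourth given a cyclodextrin–cholesterol mixture that leaves content unchanged. Run the kit on equal numbers of washed cells from each. A bulk assay is the right tool for showing how much cholesterol came out and went back.

Then put all four portions through the same salt series, pellet the intact cells, and read the hemoglobin in the supernatant against a sample fully lysed in water. Compare the salt concentrations that give 50% hemolysis within each donor, expecting the reloaded cells to return to the untreated value.

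Your question needs neither filtration nor domain imaging. Go ahead with the kit and the hemolysis curves as planned.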